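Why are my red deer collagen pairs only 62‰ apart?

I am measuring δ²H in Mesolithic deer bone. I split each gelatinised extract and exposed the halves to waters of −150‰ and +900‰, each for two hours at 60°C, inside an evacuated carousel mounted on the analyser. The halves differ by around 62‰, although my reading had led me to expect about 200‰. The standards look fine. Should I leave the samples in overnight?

No, that separation is normal. Calculate the exchangeable fraction as f = aliquot difference / (α × water difference). With the fractionation factor α set to 1, you get 62/1050, or about 6%. Roughly 5–10% is expected for your online conditions.

Your 200‰ reflects the traditional 17–25%, obtained mostly offline, where re-adsorbed moisture may inflate it. Even halving that range for gentle heating overshoots. Keep the run and correct each sample with its measured f. Experience differs between labs, so confirm your figure by repeating a few pairs alongside standards.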